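A self-inducing promoter is meant to start protein production when yeast run out of glucose. ADH2 looks ideal, being strong in cells grown on ethanol. Yet in minimal medium it is weak in cells that reach ethanol by exhausting glucose, possibly because they can then make little protein.

Similarly, glucocorticoids make purified adult rat insulin-producing cells divide if dosing starts early. After about a week without serum, the cells are alive but can be unresponsive, for unknown reasons. In both cases, earlier conditions shape the response.

Exercise.

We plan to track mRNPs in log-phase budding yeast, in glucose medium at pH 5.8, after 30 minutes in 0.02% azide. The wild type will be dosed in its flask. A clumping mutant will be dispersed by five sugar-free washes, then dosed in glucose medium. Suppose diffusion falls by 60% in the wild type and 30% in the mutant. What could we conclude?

Solution. The strains reach one test by different routes, and cells retain states acquired along the way. Here the washes correspond to glucose exhaustion or the week in culture, and azide to the ethanol or hormone. Those cases cannot tell us the direction, but washing is known to weaken azide's effect. We might therefore credit the mutation with resistance that handling supplied.

Direct addition slows mRNPs about twice as much as the same dose after washing, probably because it acidifies the cytosol more. Nothing about the gene follows yet. Wash both strains five times, resuspend in 2% glucose medium with 0.02% azide, and image at 30 minutes. Include washed, refed controls for each, and measure ATP, cytosolic pH and volume before interpreting any remaining difference.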